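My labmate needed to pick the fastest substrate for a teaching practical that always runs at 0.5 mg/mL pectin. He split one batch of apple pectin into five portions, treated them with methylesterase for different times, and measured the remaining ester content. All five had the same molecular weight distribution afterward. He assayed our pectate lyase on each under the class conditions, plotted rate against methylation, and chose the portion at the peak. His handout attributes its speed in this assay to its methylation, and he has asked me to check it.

His choice and his explanation are both sound. Such plots mislead when pectins differ in chain length, as unrelated commercial products often do, because a lyase may work faster on the shorter material. His portions share one molecular weight distribution, so size cannot account for the peak and no correction is needed. Rankings can also shift with concentration, since methylation often alters Km more than Vmax, but he tested at the only concentration the class will use. He should go ahead with that portion and print 0.5 mg/mL in the caption.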